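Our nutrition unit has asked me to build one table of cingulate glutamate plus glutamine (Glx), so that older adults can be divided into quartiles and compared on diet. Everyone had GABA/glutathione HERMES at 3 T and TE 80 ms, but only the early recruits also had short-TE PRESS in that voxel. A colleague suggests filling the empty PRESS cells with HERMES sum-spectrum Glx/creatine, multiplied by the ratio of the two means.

HERMES Glx often puts adults in a different order from short-TE PRESS. A multiplier would match our means while leaving people in the wrong quartiles, and tissue correction would not reliably rescue them.

I see the appeal of the sum, with every transient included and nothing subtracted. Yet I should expect its coefficient of variation to be around 20–25%, against roughly 15% for the GABA difference spectrum, and it may partly reflect linewidth.

This pattern has not appeared in every lab, so I will test it in our early recruits before seeing their diets. For each measure, I need SD/mean and the correlation with linewidth. Against PRESS, I need a consistency intraclass correlation and a Spearman correlation controlling for linewidth. I will also regress paired percentage differences on pair means, since a slope suggests that no single multiplier fits.

Unless consistency exceeds about 0.75, PRESS remains primary despite the smaller sample. I will analyse difference-spectrum Glx for everyone separately, as exploratory, adjusting for linewidth and repeating with the sum. The empty cells stay empty.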